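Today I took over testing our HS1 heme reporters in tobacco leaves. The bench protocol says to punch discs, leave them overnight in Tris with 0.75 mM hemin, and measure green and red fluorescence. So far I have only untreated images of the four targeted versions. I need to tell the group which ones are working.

The hemin solution contains no surfactant, so even my cytosolic reporter may show nothing, probably for lack of uptake. I will work through endogenous synthesis, giving discs 24 hours with either 5-aminolevulinic acid (0.5–2 mM, in darkness) or gabaculine (125–500 µM). The first adds heme and should reduce EGFP/mKATE2 relative to mock, while the second should do the reverse. I will score cytosol, plastids and mitochondria, as nuclei barely react. Not every lab sees the same thing, so I will keep one hemin group as a check.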